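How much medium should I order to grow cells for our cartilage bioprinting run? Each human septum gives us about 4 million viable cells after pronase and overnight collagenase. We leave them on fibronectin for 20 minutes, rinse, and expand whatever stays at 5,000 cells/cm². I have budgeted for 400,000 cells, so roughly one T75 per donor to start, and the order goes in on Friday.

The cells left after your rinse are whichever ones grip fibronectin quickly, and that ability is not confined to progenitors. Your 10% suits articular cartilage, but in fresh septal digests about half can attach.

Multiply viable input by 0.55, allow 35–70% for donor variation, and divide by seeding density. You get 2.2 million cells, possibly 2.8 million, needing 440–560 cm². Order medium for eight starting T75 flasks per donor, plus controls.

Laboratories report mixed results, so recalibrate on your first digests. Subtract the cells in the pooled supernatant and rinses from the input, and confirm by microscopy, since handling losses inflate that estimate.

The controls are the unattached cells and an unsorted aliquot. After culture, expect similar growth and stem cell marker positivity in all three. Findings conflict on collagen expression and on whether unattached cells are multipotent, so compare collagens I and II, bone, fat and cartilage differentiation, and three-dimensional matrix at one passage across several donors. Attached cells have shown no matrix advantage, so unsorted cells are a reasonable default for printing.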